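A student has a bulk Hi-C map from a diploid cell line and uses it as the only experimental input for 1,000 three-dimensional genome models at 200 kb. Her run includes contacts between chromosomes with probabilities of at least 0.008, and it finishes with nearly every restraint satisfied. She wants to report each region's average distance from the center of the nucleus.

**1. What should she change before reporting positions?**

She should lower the interchromosomal cutoff to about 0.002, independently of the intrachromosomal one. She should descend in stages, alternating contact assignment and coordinate optimization to convergence each time. Stopping at 0.008 leaves radial profiles distorted, and satisfied restraints reveal nothing about contacts she never included.

**2. Why keep contacts that hardly any models contain?**

The expected count is population size times probability, so a contact at 0.002 appears in only two of her models. Yet contacts this scarce exist in enormous numbers. Their combined pull places chromosomes and helps separate A from B compartments. Lying near the sampling limit does not make them dispensable.

**3. How can she judge the new result?**

She should compare radial profiles and compartment segregation between late stages and between independent runs. Larger changes between stages mean the cutoff still matters. Because 0.002 has only narrow support from noise-free simulation, she should also check unfitted imaging, TSA-seq or lamin DamID, especially if her map is shallow.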